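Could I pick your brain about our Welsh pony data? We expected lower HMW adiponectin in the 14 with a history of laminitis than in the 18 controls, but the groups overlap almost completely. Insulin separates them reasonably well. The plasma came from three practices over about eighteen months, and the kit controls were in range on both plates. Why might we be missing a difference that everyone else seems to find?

My best bet is the ponies themselves, though good kit controls don't rule out sample problems.

1. Previously laminitic ponies are often dieted, which can restore adiponectin, while overweight controls may run low. Compare condition scores, diet, season and time since laminitis.
2. Handling may differ between practices. Plot results by practice, storage time, thaw count and plate, and compare groups within each practice.
3. Ask whether any plasma was drawn after an in-feed glucose test. That can raise HMW adiponectin unevenly between ponies, blurring a resting difference, so compare pre-feed samples only.
4. The kit may measure equine HMW adiponectin poorly. Check that values sit comfortably within the curve and that three or four samples dilute in parallel with it.
5. With 14 against 18, you could miss a modest difference, so check the confidence interval.

Start with the plots and sampling times, since they're free. If dilution fails, send unthawed aliquots for an equine-validated total adiponectin assay.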